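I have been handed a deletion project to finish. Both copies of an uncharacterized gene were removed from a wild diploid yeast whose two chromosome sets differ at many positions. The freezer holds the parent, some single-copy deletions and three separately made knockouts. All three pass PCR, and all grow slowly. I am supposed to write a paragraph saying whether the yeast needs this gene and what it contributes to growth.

What does their agreement buy me? Less than it seems. Editing can cause loss of heterozygosity (LOH), and if only cells with LOH survive this deletion, every clone will have it. Their slow growth could then come from thousands of newly homozygous variants, all invisible to my PCR.

So before writing, I need genome sequences of the immediate parent, all three knockouts, the single-copy deletions and unrelated edits made the same way. Wherever the parent is heterozygous, I will plot alternate reads / total reads by position. Stretches that leave 0.5 for 0 or 1 mark LOH. I will also calculate 2 × window depth / median nuclear depth in 500-base windows, remembering that two copies can still be homozygous.

LOH that is equally frequent in controls would implicate our procedure. LOH restricted to knockouts, especially with one shared haplotype, would suggest selection.

If the knockouts keep parental heterozygosity and nothing else looks wrong, I can write "dispensable under these conditions." If all have extensive LOH, I can claim only viability in that altered background, and both questions stay open.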